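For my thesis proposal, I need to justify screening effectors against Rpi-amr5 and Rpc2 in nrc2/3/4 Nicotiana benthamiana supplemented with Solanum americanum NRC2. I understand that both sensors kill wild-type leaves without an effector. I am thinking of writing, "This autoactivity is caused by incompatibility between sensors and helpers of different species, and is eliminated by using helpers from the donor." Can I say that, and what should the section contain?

Your sentence overstates both the explanation and the remedy. Build the section in this order.

1. State the established cause firmly. These sensors kill because they activate N. benthamiana's own NRC helpers. The death is absent from nrc2/3/4 plants and comes back when N. benthamiana NRC2 is supplied.

2. Treat the difference between helpers separately. You could write, "With S. americanum NRC2, tissue remains healthy until a recognized effector is added. The background with the host helper probably reflects a mismatch between sensor and helper, although the donor NRC2 may simply be less sensitive or less abundant." Comparing tagged helpers on an immunoblot would let you examine abundance.

3. Replace "helpers from the donor" with "S. americanum NRC2". Rpi-amr5 also kills without an effector when paired with S. americanum NRC3, so shared origin does not ensure a quiet pair.

4. Explain why you aren't just changing the promoter. Both sensors still kill under the SaNRC4a promoter. Describe it as intended to give more moderate expression than 35S, unless you measure the levels yourself.

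5. Give the assay. Sensor, 35S-driven S. americanum NRC2 and a single effector go into knockout leaves at OD600 0.2, with scoring at three days. You can plainly predict clear effector-dependent death and no visible background.

6. List the controls. Compare sensor alone with empty vector in both genotypes at several densities, include sensor plus helper without effector, and recheck hits using an unrelated sensor with that helper.

7. Say how you will handle negatives. They are inconclusive, so you will also co-express sensor and candidate in susceptible S. americanum SP2271 at OD600 0.5 and score at five days. Rpc2 responds to PcE99 there, which gives you a positive control.

Write that activation of the resident helpers causes the death, keep "probably" on the mismatch, and justify your design by the clean readout it provides.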